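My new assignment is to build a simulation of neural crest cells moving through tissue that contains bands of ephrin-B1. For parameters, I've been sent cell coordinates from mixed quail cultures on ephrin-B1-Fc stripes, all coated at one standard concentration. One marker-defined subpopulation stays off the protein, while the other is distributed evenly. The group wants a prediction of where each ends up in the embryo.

I should request stripes at five times the concentration or more, alongside the original and dose-matched Fc controls, before setting either sensitivity to zero. Enough protein to repel one subpopulation may be too little to halt the other, and my model would then send cells straight through their real destination.

For each subpopulation, I'll calculate D_on/(D_on + D_off) from cells per area. A rise above 0.5 with neutral controls, backed by movies showing arrest, earns a stopping term. Fivefold is a thinly supported starting point, so the new coverslips must decide.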